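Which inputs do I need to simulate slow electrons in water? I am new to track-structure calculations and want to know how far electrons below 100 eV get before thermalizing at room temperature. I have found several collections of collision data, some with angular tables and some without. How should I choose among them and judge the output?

Pay most attention to elastic scattering. Choose mean free paths derived from liquid microjets and ab initio calculations, together with their own angular tables. The cross section is 1/(nλ_el), with n = 33.4 molecules per nm³. Select polar angles by inverse cumulative sampling of (dσ/dΩ)sin θ, leaving the azimuth uniform.

Without angular tables, the next best choice is the liquid momentum-transfer cross section with isotropic deflection.

Amorphous-ice collections are useful for vibrational losses, but their elastic values let electrons hold their heading too long. Expect excessive distances, worst below 20 eV, which no overall scale factor removes at every energy. Whether the cause is the phase or the analysis of the ice measurements is unknown.

Judge your output against both photoinjection (below 2.5 eV) and radiolysis (about 7–8 nm root-mean-square at 8–14 eV). Those checks matter because this ranking rests on one framework partly tuned to those benchmarks, and reports elsewhere are mixed. The approach is also not established for vapor, ice or hot water.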